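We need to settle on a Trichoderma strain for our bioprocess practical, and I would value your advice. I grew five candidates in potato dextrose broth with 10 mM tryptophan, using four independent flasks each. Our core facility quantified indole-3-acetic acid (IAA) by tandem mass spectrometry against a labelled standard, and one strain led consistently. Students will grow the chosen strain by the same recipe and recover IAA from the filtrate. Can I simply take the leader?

You can. The deciding detail is that your students will use the recipe you screened in.

A ranking like yours would be unsafe if you wanted to explain root branching on dilute plant agar. Strains that make IAA readily in rich broth can yield none detectable in plant medium, even with abundant tryptophan, and you would then need to test the two side by side. Here, production in broth is itself the goal, and the facility's method distinguishes IAA from other indoles.

I would proceed as follows.

1. Plot the concentration from each flask with the mean and spread for each strain, and take the leader.
2. Store a master stock so that every class starts from the same material.
3. Write the screening inoculum, flask volume, temperature, shaking speed and harvest time into the handout.
4. Calculate the culture volume per group as the desired IAA mass divided by the product of mass concentration and fractional recovery.
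5. Have students include an uninoculated flask and keep their extracts out of the light.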